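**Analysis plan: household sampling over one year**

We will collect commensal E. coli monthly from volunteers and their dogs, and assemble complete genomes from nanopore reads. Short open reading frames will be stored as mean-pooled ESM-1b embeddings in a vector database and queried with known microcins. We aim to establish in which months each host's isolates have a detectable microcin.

The database will hold unnormalized vectors and return neighbors by Euclidean distance, √Σ(qᵢ − xᵢ)², between query and candidate. Cosine ranking can omit a genuine microcin whichever other one is queried, producing falsely negative months, and normalizing would recreate that ranking. As laboratories' results are mixed, we will first test top-five retrieval of known microcins from whole genomes under Euclidean, Manhattan and cosine distance, barring self-matches. If Euclidean passes, we will score the samples. If only another metric passes, we will adopt it. If none does, we will withhold negative calls and examine extraction and embeddings.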